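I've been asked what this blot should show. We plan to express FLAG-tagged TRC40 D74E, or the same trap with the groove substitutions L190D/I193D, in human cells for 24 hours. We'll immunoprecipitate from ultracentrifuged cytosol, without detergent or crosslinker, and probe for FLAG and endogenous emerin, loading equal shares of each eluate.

Two substitutions are standing in for complete loss of function, and small changes often leave enough to confuse things. The "kinase-dead" K78I form of LKB1 still restores gene expression in knockout cells, probably because it isn't quite dead.

For that to happen here, the altered groove must still accept my client. The aspartate mutant does retain golgins with a central transmembrane histidine, and I'd want an opposite-charge mutant before calling those groove-independent. But emerin has no such histidine, and it is an ordinary client known to drop strongly under these conditions.

I expect a clear emerin band with D74E and a much weaker one with the groove mutant. I'll run the pair as planned, normalise to FLAG, and read the loss as groove dependence.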